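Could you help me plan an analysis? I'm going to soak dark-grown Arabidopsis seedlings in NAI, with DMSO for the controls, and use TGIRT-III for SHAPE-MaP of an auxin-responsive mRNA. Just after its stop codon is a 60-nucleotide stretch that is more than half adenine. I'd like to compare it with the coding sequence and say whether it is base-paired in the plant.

Find out whether free adenines give a signal in your hands. Though normally strong in SHAPE, adenine shows the smallest mutation increase in this kind of experiment, so your stretch could look quiet without being paired. The evidence is sparse and the cause unresolved. Plot unnormalized NAI and DMSO rates separately for each base, using well-covered positions. If adenine falls behind, see whether it also does so at exposed, unpaired ribosomal RNA sites, and redo your comparison using only C, G and U. If those reference adenines are weak and the contrast disappears, don't claim pairing.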